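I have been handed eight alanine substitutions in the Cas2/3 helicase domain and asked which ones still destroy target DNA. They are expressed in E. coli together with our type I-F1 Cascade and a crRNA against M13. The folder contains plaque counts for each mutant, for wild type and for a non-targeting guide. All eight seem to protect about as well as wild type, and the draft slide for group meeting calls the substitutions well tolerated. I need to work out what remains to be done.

First I need a strain with Cascade and the targeting crRNA but no Cas2/3. Type I-F1 Cascade can suppress M13 by binding alone, so eight dead proteins could have produced this folder. The non-targeting guide cannot tell me, because it removes binding and degradation together.

I will plate M13 on strains expressing the crRNA alone, with Cas2/3, with Cascade, and with both. If Cascade matches the complete system, the plaques say nothing about my mutants, even about residual activity. Turning down Cas2/3 expression would not fix that. Plaques would be usable if protection vanished without Cas2/3, and I should check, since the evidence comes from just one system in E. coli. For now, the slide should read, "Plaques are reduced, and degradation is untested."

To test degradation, I will transform each strain with a multicopy plasmid carrying the PAM and protospacer, and separately with a non-target plasmid. My spacer must be full length and fully matched, because PAM-distal mismatches can leave binding intact while preventing cleavage. I will plate serial dilutions with inducer and selection for every plasmid, in at least three independent experiments. Interference is non-target colonies per microgram divided by target colonies per microgram.

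Cascade partly interferes with plasmids too, so only the excess over Cascade alone belongs to Cas2/3. I will place each mutant against that baseline and wild type, provided their gap clearly exceeds replicate scatter. I will also include a nuclease-dead variant.

Colonies are indirect evidence, so I will finish with purified proteins, using 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 for an hour at 37 °C. Wild type should nick without ATP, degrade with 2 mM ATP and a regenerating system, and spare non-target DNA. I will screen cobalt, manganese and nickel, since magnesium may support only the ATPase.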